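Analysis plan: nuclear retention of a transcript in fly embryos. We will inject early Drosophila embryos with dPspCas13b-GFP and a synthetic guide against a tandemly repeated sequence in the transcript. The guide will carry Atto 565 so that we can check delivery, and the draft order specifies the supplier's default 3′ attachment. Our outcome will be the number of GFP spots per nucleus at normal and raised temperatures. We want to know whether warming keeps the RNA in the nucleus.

We will make a guide with Atto 565 on its 5′ spacer end and a native repeat our lead candidate. With this protein in zebrafish embryos, Cy3 on the 3′ repeat eliminates labeling, while synthetic guides with 5′ Cy3 give better signal-to-noise than unmodified transcribed ones. Another dye in flies might behave differently, so we will first inject 5′-labeled, 3′-labeled and unmodified guides, matched in spacer and dose. The temperature experiment will use the labeled design with the best GFP signal-to-noise at spots confirmed by single-molecule FISH.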